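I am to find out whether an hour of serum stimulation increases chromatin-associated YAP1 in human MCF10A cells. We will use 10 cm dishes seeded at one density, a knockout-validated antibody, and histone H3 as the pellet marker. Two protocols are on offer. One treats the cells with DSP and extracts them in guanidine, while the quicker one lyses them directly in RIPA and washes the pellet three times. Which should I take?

The usual worry is that the antibody might be seeing something else, but knockout validation covers that.

What bothers me is that my target must hang on through a treatment designed to remove things. Such treatments take loosely attached material along with the background, and it then seems never to have been there. Microbiologists meet this when EDTA, added to help a probe reach bacterial walls, abolishes labelling of some species, possibly by stripping off the binding sites.

YAP1 holds DNA only through other proteins, so RIPA could remove it while H3 stays put. I would underestimate binding and might miss the serum response. Labs disagree on how much escapes, for unknown reasons, so I need to measure that here.

For nucleus versus cytoplasm, ordinary fractionation checked by imaging would do. For washed chromatin, I'll crosslink first. I'll rinse off the medium, add 6 mL of fresh 1 mM DSP in PBS for 30 minutes at room temperature, and quench with 180 µL of 1 M Tris, pH 8.0, for 15 minutes. YAP1 should then stay with chromatin while 6 M guanidine removes most background protein, including actin. After five PBS rinses, I'll sonicate the pellet in sample buffer with DTT and cleave the links at 70°C for 10 minutes. Alongside, I'll run dishes without DSP and stain matched cultures to check the trend.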